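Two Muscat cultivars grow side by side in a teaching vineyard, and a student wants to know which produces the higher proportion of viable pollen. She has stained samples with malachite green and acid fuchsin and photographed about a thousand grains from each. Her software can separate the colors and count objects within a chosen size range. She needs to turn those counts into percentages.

Start with V viable and A aborted grains. Both appear in red, so R = V + A, provided the minimum area admits the small aborted grains.

Green shows cytoplasm, so ideally G = V. However, some cultivars carry small fuchsin-stained blobs on their viable grains, probably cytoplasm forced out during staining, and these appear only in green. If reusing red's minimum admits f blobs per viable grain, then G = V(1 + f), and

100G/R = true viability × (1 + f).

For example, f = 0.25 would turn 60% into 75%. Since f depends on cultivar, equally viable Muscats could look different, and extra photographs would only reproduce the error.

We need f to approach zero while V and R stay intact. Green never needs to detect aborted grains, so its minimum is free to rise. Measure hand-identified objects from both cultivars, place green's minimum immediately below the smallest viable grain, and leave red's below the smallest aborted grain. Confirm 100G/R by hand for each cultivar. If blobs are as large as viable grains, area cannot separate them, so count manually.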